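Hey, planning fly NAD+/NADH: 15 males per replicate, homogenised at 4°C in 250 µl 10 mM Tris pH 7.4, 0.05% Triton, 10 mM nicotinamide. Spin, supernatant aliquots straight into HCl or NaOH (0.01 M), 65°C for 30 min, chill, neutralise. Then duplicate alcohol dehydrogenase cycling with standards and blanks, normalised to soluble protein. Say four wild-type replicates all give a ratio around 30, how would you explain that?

A ratio of 30 leaves only about 3% of the pool as NADH. Whole-tissue extracts, which include protein-bound NADH, more usually give ratios of roughly 3 to 10. Oxidising about 70% of the NADH would turn a true 8 into 30.

Your homogenisation could readily do that. Neutral Tris with mild Triton opens compartments while leaving enzymes active, and nicotinamide inhibits NAD+ cleavage without stopping redox reactions. Dehydrogenases keep working through the cold spin. Crushing flies also activates phenoloxidase, which detergent can encourage, and its quinones oxidise NADH. Identically handled replicates would share the loss, while clean standards would escape it.

The buffer also consumes your acid and base. Tris at pH 7.4 absorbs roughly 8 mM of the 10 mM NaOH if the extract is little diluted, and nicotinamide buffers the HCl. However, NAD+ surviving weak alkali would be counted as NADH and lower the ratio, so that cannot explain 30, although weak alkali may also stop enzymes more slowly.

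I'd read your result as NADH lost during extraction, most likely before the split. Grind frozen flies directly into a denaturant, using matched batches in roughly 0.1 M NaOH or HCl, with protein measured separately. To confirm, spike NADH into the original buffer before grinding, and into a parallel alkaline extract after neutralisation. Poor recovery of only the early spike, especially with extra NAD+ in the acid arm, would establish the artefact.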